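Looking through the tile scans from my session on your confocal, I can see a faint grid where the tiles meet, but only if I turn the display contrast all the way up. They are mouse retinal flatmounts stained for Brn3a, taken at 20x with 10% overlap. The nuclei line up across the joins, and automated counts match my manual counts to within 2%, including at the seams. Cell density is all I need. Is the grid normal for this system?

Yes, a faint grid at maximum contrast is normal for tiled confocal scans. Each field is slightly dimmer toward its edges, and the overlaps get scanned twice, which can bleach them a little.

Your data are fine for cell density. The nuclei line up and the counts agree within 2% even at the seams, so stitching isn't losing or duplicating cells to any meaningful degree. Keep the same acquisition and counting settings across retinas and carry on, with no need to reimage.

If the grid ever shows in a figure, apply flat-field correction to a copy of the tiles, for example with BaSiC in Fiji, and restitch with linear blending.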